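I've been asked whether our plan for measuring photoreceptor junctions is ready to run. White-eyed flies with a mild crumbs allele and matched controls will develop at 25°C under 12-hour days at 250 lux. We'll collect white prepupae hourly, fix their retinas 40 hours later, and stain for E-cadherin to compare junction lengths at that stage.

The obvious worry is mismatched ages, but hourly collection of white prepupae takes care of that.

What catches my eye is a light-sensitive mutant kept under weak lamps. When a fault emerges only with use, resting the tissue can conceal it. In adults with this allele, early Arl8 changes need light, probably because rhodopsin turnover burdens the lysosomes. For that assay I'd want 12-hour days at 2,100–2,500 lux and dark nights.

But that explanation requires photoreceptors that already respond to light. At 40 hours, pupal photoreceptors haven't begun making rhodopsin, and their junctions assemble without visual input. Brighter lamps would have no rhodopsin turnover to drive. I'll report that the plan is ready, leave the incubator at 250 lux, and start collecting.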